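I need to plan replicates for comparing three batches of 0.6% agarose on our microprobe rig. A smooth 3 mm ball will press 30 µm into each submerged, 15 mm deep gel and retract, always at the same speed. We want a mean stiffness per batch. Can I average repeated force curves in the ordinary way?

Drying over the session isn't an issue, as the gels stay submerged.

A blunt object giving a rising force does make me pause, because averaging can blend different kinds of failure. After puncture, sharp, thin probes can cut straight cracks at level force, while blunt ones can form cones with much steeper slopes, and shaft friction adds to either. Labs get mixed results, so insertion work calls for checking both.

But those effects require entry into the gel. My ball sinks just one hundredth of its diameter, a small elastic dent with no crack or buried shaft. I'll use three casts per batch and five sites per cast, fit the usual spherical contact model, average within casts, and compare batches using the cast means.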